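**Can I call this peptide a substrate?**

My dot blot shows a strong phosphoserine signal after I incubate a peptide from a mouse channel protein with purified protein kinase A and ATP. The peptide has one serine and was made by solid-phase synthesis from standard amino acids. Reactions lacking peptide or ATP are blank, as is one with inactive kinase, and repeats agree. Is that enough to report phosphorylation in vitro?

**Best answer**

Yes. Phosphate already on a substrate is a concern when it was made in cells. Even E. coli can phosphorylate a foreign protein on serine, threonine and tyrosine, and phosphatase may not clear it, so such preparations need their own measured baseline.

Your peptide was chemically synthesised from unphosphorylated building blocks and never met a bacterial kinase. Your ordinary controls show that the signal requires peptide, ATP and active enzyme. Go ahead and report it as an in vitro substrate of protein kinase A.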